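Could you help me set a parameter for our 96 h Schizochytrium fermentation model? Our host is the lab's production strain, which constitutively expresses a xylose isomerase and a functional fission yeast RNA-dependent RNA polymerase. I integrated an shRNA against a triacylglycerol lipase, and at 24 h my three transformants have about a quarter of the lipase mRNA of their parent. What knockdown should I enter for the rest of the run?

An early knockdown reading predicts a late one only if silencing holds as the culture ages. In ordinary Schizochytrium it fades, even with a steady promoter, possibly because the cells have no RNA-dependent RNA polymerase (RdRP) to amplify it. For such a host, I would provisionally take about 20 points off a 24 h value to predict 96 h.

Your strain, however, already expresses the fission yeast RdRP, which stabilises silencing in this organism. The deduction represents the benefit of an enzyme you have, so applying it would be unjustified. Proceed in the normal way.

1. Calculate K = 1 − R_shRNA/R_parent from the normalised lipase mRNA of each transformant. Your average is about 0.75.
2. Enter 75% as the working value through 96 h, noting that it was measured at 24 h and is assumed constant.
3. Rerun the model with your highest and lowest transformant values to show the variation between clones.

When you run the fermentation, a harvest sample of the transformants and parent will let you confirm the value for this particular construct.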